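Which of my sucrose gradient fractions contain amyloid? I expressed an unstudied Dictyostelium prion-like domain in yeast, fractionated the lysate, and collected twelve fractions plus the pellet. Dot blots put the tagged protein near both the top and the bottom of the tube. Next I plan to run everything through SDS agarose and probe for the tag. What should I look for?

Gradients send large assemblies to the bottom, and some amyloids collected there may not penetrate agarose until boiled. An unheated run would miss them, while a boiled run would miss heat-sensitive ones. Halve every fraction, pellet included, in 1% SDS buffer and boil just one half for about 7 minutes. Treat a polymer smear from either half as evidence of amyloid, even if heat never reduces it to monomer. Experience with this behavior is limited, so verify that an ordinary prion control dissolves and test positives with thioflavin T.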